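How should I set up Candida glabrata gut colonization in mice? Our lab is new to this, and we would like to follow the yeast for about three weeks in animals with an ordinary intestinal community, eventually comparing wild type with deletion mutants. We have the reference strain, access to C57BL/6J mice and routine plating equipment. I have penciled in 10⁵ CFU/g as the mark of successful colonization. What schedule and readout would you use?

Drop that threshold, and pilot your wild type without antibiotics first. Untreated mice can carry this yeast for three weeks, mainly in the cecum, at roughly 10³ CFU/g. Your target is a hundred times higher and would make a working model look broken. Antibiotics raise counts, but they disturb bacterial competitors and could conceal a mutant's weakness.

Be ready for clearance, too. The evidence for three-week carriage comes from one facility. In other hands the yeast can become undetectable within 2–6 days at similar doses, or be mostly gone in two weeks at a much lower dose. Nobody has established why, so test it in your own animal room:

1. Put acclimated, eight-week-old females in several filter-top cages. Give standard chow and plain water from arrival onward, with no immunosuppression.
2. Gavage 10⁸ cells once on day 0. Give separately caged controls buffered saline.
3. Take stool from every mouse on days 1, 3, 7, 10, 14, 17 and 21. Look for a late plateau, since the first counts may just be the dose passing through.
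4. Weigh, homogenize and plate on chromogenic Candida agar, including undiluted homogenate. Do the same with the cecum on day 21.
5. Use CFU/g = colonies × dilution factor × homogenate volume ÷ (plated volume × mass in grams). With 50 mg in 1 mL and 0.1 mL plated, your limit is 200 CFU/g, and 10³ CFU/g is just five colonies. Reduce the buffer or spread extra plates if needed.
6. Record the fraction positive as well as log CFU/g, because a mutant's defect may show up as clearance.

Go ahead if most mice plateau and stay positive through day 21 and the controls grow no yeast. If not, check inoculum viability and your detection limit, though the loss may well be real. Consider ampicillin at 1 mg/mL in the water only for real clearance or a need for high burdens, and accept that the community will then be altered.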